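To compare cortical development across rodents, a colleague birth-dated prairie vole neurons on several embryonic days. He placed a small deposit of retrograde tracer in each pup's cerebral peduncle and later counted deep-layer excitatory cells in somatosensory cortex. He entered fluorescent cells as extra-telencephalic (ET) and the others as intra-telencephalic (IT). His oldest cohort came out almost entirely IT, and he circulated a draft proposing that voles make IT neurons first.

**Review:** The same scoring would produce this pattern in a mouse. There, small peduncle deposits chiefly label E13.5-born neurons, while E12.5-born neurons are reached by neither peduncle nor callosal tracing. They become IT only through the scoring rule, so the proposed order in voles may be backward.

The claim needs direct evidence of IT identity. He should saturate the corpus callosum with 0.5% fluorescent cholera toxin B while immature IT neurons still extend axons into it. In mice, that means injecting at P5 and examining the opposite hemisphere at P10. Voles need their own validation of timing, dose and position. He should confirm confinement to the tract after two hours, labeling of most upper-layer neurons at harvest, and almost no overlap with a second subcortical color.

He can then recalculate each layer's IT fraction as callosally labeled cells over all excitatory cells of that birth date. If the oldest cohort takes up neither tracer, he should report it as unassigned, test it for TLE4 and withdraw the claim.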